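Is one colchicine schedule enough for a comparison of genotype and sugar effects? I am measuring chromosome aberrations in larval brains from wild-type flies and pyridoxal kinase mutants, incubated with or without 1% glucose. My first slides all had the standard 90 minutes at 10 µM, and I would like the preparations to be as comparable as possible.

Glucose-treated mutant brains arrest less completely than the others, with roughly 40% of mitotic cells keeping spindles under that schedule. Include 1.7 mM tyrosine (0.31 mg/mL) in all groups throughout incubation. It approximately halves this resistance without detectably altering breakage, so your earlier slides remain usable. Avoid using pyridoxal phosphate for this job, since it improves arrest but also suppresses breakage. The evidence is narrow, so check for remaining spindles by tubulin staining, and compare aberrations in glucose-treated mutants with and without tyrosine.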